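Can more replicates make up for what preparation throws away? Consider a retina being flattened for cell counting. Dissection removes a variable strip from its thinly populated edge, so the remainder looks denser than the whole. Mounting more retinas only pins down the inflated figure more precisely.

Consider also a census of ocean microbes caught on a sterilising filter. Roughly a tenth of the cells may pass through, predominantly the smallest kinds, and every repeat filtration shortchanges those same kinds. In both cases the lost portion differs from the retained one, and averaging cannot bring it back.

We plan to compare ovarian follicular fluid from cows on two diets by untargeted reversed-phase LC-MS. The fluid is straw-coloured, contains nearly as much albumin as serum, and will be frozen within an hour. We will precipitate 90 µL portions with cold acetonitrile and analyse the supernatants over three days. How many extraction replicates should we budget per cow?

The number depends on a step that sends some of each sample to waste. Selective loss there lowers readings, and uneven loss scatters them. The pellet stands where the retinal edge and the filtrate stood, and may contain albumin-bound hydrophobic metabolites. We could pay for triplicates and still miss dietary effects in those weakened peaks.

Settle the extraction first. Serum and plasma give higher signals in both polarities when brought to 1% (v/v) formic acid before acetonitrile, possibly because bound metabolites are released. Reproducibility improves too, mostly in positive mode. Weaker acid is insufficient, and adding it to the final extract does not recover the signal.

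For follicular fluid this is only a suspicion. Extract five pool replicates directly, and five after vortexing 90 µL with 10 µL of 10% acid, using four volumes of solvent. Choose pretreatment if intensity rises, more features have coefficients of variation below 30%, and key analytes persist. Then set replication from the chosen method's scatter in its noisier polarity.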